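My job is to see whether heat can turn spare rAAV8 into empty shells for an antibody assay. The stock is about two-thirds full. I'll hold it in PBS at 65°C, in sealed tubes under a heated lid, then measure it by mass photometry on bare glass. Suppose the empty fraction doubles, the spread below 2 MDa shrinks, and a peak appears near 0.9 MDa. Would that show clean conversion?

Evaporation is the first thing anyone would ask about, but sealed tubes and a heated lid cover it. What bothers me is that I'd be judging a treatment from whatever remains detectable afterwards, when it may alter both survival and detection. Selective loss enriches the survivors without making any more of them. And noise that comes from the particles themselves can vanish just because they behave differently.

In my tubes, full capsids could be destroyed faster than the empties already there, which would resemble conversion. The shrinking spread would resemble cleanliness, yet it can be mostly an artifact, probably from capsids touching the glass and leaving. Heated capsids with VP1/VP2 stick, so it falls even in damaged samples. A PBS blank has no capsids and can't correct it. The new peak might be real DNA, but burst capsids would release that too. I might hand over a depleted stock with no new shells in it.

To claim conversion, I need verified empty-free starting material or an internal standard. With this stock, I'll spike in pBR322, use APTES-coated glass, and see whether empties actually increase relative to the plasmid. I'll keep signed histograms to check unbinding afresh on that surface. Each sample will be read with and without nuclease, which should remove the 0.9 MDa peak if it's free DNA. I'll call the product free of fragments only if sedimentation velocity at 230 and 260 nm finds nothing slower than capsids.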